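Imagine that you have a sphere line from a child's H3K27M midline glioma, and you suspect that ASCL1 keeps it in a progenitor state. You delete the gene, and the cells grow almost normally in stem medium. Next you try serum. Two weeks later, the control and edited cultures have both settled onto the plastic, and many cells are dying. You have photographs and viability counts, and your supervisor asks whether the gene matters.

Tell your supervisor that it is too early, and keep those flasks. Attachment and death happen with or without the gene. What you want to see is whether rare survivors can build floating spheres again, and that calls for four to five weeks in serum. By then, cultures that looked alike may differ completely.

Here is the full procedure. Take cells that have never met serum, dissociate them, and put a million into each uncoated T25. You need that many because perhaps fewer than one in a hundred will resist. Give them DMEM/F-12 with 10% FBS, leaving out B27 and growth factors. Carry stem-medium flasks too, since a generally sick knockout proves little.

Now sit through the die-off without passaging. Nobody has optimized feeding, but exchanging half the medium twice a week is sensible, provided that whatever floats goes back in. Photograph weekly. On a day set by a control pilot, count floating spheres in ten random fields. Multiply the average by the ratio of flask area to field area, and do the experiment three independent times.

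Take RNA at baseline, day three and week ten. At that last harvest, spheres go in one tube and attached cells in another. Why? Attached controls can turn your factor off and pass for knockouts, so mixing the fractions or pouring off the spheres buries the difference. Measure the target protein, OLIG1 and FN1 in each.

Between weeks eight and ten, replate each fraction into both media, and follow survival and sphere formation for about a month. Test specificity with a guide-resistant copy, accepting that rescue may be partial. Also repeat the assay on ten to twenty cultures grown from one to three cells each. Spheres in nearly all controls favor plasticity over a pre-existing subclone.

Finally, the evidence comes from very few lines. If your own controls stay flat for months, this readout cannot answer your question.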